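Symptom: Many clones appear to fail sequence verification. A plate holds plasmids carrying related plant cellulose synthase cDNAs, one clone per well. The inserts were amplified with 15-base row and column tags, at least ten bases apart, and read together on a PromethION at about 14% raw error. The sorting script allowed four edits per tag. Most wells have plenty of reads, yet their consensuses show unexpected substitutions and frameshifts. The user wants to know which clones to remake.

Likely cause: Wells may have received one another's reads. Tag spacing protects only correctly located tags with few errors. Indels and chance matches beside the tag defeat that protection, and polishing does not reliably outvote the intruders. Consensus error can climb about tenfold.

Remedy: Before remaking anything, sort again at two edits, demanding both the row and the column tag. Keep the primer setting separate. Filter on length and quality, cluster each well's reads to reveal inserts from other wells, then rebuild and polish. If a well-covered sequence changes, distrust the four-edit version.

Expect to lose half the reads or more. Wells left with fewer than 30 may be tried at three edits. If still short, they need more sequencing, with 100 or more as the goal.

Confirmation: Sanger-sequence a few inserts, and compare them with consensuses from repeated subsamples to see where added depth stops helping. These cutoffs are not established for every setup, so also try several tolerances and stay below any jump in the share assigned to empty wells.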